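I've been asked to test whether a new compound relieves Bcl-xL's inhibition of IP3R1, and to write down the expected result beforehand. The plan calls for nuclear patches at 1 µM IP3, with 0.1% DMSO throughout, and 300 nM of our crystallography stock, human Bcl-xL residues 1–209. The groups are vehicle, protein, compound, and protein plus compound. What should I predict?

That stock is the water-soluble portion of something that normally lives on a membrane. Stripped-down systems tend to underperform when the discarded material helped the participants to meet. Bacterial Tat export is the example I know: its proteins transport almost nothing in energised artificial vesicles until a native glycolipid is restored, probably because that lipid gathers the cargo.

What we've discarded is the C-terminal anchor. It might concentrate Bcl-xL at the membrane, orient it or touch the channel. Whichever is true, the available evidence, though thin, is that anchorless Bcl-xL doesn't inhibit even at 1 µM. I therefore predict that protein will match vehicle. With no inhibition to relieve, a perfectly good compound would look useless.

I can't take comfort from purified Bcl-2 working without its anchor, because that tolerance doesn't carry over to Bcl-xL. Nor does our stock's excellent stability say anything about its activity. I'll request full-length protein, residues 1–233, and get an intact mass to rule out clipping during production. Next I'll titrate it on dye-filled liposomes with 100 nM Bax and 20 nM cBid, where roughly 20 nM should halve leakage. I'll add the compound groups once 300 nM of that batch reliably lowers channel opening.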